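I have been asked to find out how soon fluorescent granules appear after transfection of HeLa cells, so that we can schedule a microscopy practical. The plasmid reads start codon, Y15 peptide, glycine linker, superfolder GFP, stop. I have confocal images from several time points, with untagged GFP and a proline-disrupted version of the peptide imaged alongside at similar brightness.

Most people would simply count cells with puncta at each time. Could the construct make that misleading? Y15 can assemble poorly when it is the very last part of a protein, and a monomeric cargo can cluster without making visible spots. Here, though, Y15 sits at the N-terminus, and superfolder GFP forms puncta in that layout, probably helped by its weak dimerization. Neither concern applies. I will set one spot threshold from the controls, plot the fraction of transfected cells with puncta against time, and choose the earliest time when they are easy to find.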